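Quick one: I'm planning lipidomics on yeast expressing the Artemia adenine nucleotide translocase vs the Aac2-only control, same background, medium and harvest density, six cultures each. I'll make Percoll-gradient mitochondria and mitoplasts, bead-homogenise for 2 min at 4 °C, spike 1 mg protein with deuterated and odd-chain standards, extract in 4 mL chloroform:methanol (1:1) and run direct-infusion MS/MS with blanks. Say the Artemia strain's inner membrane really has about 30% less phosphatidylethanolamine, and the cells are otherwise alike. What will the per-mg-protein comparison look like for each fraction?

Both fractions should show less phosphatidylethanolamine (PE) per mg protein in the Artemia strain. Expect a drop of roughly 25–30% in mitoplasts and roughly 20% in whole mitochondria.

Mitoplasts are mostly inner membrane, so they come close to the true deficit, softened a little by leftover outer membrane. In whole mitochondria the inner membrane holds roughly two thirds of the PE, and the unchanged remainder dilutes the effect. Absolute amounts per mg will also differ between fractions, since making mitoplasts removes both lipid and protein, so compare strains within each fraction.

Could unequal carry-over of ER, Golgi or plasma membrane distort this? The strains would have to purify quite differently, and otherwise alike cells, harvested at the same density and run through the same gradient, have no reason to. The small shared carry-over will only trim the percentage slightly.

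Your internal standards correct for extraction and ionisation differences. With typical preparation scatter of around 10%, six cultures each should resolve the drop, most clearly in the mitoplasts.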